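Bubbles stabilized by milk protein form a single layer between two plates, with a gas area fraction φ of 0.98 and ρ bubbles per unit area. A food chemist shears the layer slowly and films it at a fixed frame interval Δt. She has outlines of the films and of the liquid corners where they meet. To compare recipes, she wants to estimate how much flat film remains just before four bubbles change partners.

The last image catches a film up to Δt before it disappears, so its flat length is at most vΔt, where v is its mean closing speed. Setting v ≈ shear rate × bubble diameter predicts almost nothing left.

Abrupt collapse breaks that substitution. Confined emulsion contacts, even non-adhesive ones, can snap shut from about one corner width, roughly doubling the classical corner center spacing of 2.0√((1−φ)/ρ).

For foam, one width is only a starting guess. Plot flat length against time for many events, read off where collapse begins, and confirm it at other frame intervals and shear rates.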